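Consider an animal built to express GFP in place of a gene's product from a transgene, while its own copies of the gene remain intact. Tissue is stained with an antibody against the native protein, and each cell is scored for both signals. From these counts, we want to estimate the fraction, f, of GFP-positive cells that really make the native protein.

The usual estimate, double-positive cells divided by GFP-positive cells, fails if GFP retains a native fragment that the antibody binds. Suppose native protein always stains, and reporter alone stains with probability r. Then overlap = f + (1 − f)r. As r approaches one, overlap approaches one whatever f is. We must therefore test r by comparing subcellular staining with nontransgenic tissue, sequencing the junction, and staining cells expressing any fusion found. If the fusion stains, estimate f with a readout for which r is zero, such as an antibody against a region the fusion lacks.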